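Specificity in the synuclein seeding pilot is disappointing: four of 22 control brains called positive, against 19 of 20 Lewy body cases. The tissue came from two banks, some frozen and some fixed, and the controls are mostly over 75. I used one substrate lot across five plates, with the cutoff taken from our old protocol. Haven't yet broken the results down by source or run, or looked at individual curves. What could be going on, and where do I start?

My best bet is that some of those controls really contain synuclein seeds, with the borrowed cutoff possibly accounting for the rest. Incidental Lewy pathology occurs in roughly 10 to 20% or more of people this old, so four of 22 is plausible even with a good assay.

I'd start with the raw curves, listing bank, preservation, region, plate, well position, lag and number of positive replicates for every sample. That takes an afternoon and should help separate these causes.

1. Incidental pathology would give convincing curves in most replicates, repeating in fresh tissue. I'd ask whether each bank defined controls clinically or by synuclein staining, and request IHC on the sampled region plus amygdala, medulla and olfactory bulb. Coexisting Alzheimer pathology makes amygdala Lewy bodies more likely.
2. An unsuitable cutoff would give late or shallow rises in one or two wells. I'd reset the threshold and time limit using independent, IHC-negative brains, require at least three of four wells and repeat intermediate results.
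3. A preparation effect would cluster by fixation or bank. Fixed and frozen tissue may need separate dilutions and cutoffs, each with matched negatives.
4. Contamination or a bad run would cluster by plate, beside strong positives or after cases in the cutting order. The fix is fresh tissue, new blades and handling controls first. Scattered rises in unseeded wells across all plates would instead point to the substrate or buffer, so I'd refilter and compare another lot.

Next I'd run the four controls blind, from both the original homogenate and a fresh piece, in quadruplicate at the usual dilution and two further tenfold steps. I'd include several clean controls, ideally some young ones, and the missed case, which may be inhibited or overfixed. Reactivity that repeats and titrates out supports real seeds, while reactivity confined to the old homogenate suggests contamination.

Any that repeat but stain negative should stay in the analysis as unexplained positives. I'd report specificity both for all controls and for those free of pathology, staining all 22 to avoid bias, and confirm any revised cutoff on new samples.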